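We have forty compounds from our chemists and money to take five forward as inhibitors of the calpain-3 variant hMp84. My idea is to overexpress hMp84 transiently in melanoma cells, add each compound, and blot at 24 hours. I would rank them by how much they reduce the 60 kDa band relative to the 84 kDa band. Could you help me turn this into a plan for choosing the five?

The usual ranking treats loss of the fragment as loss of autolysis, but that band does not require hMp84's activity. In melanoma cells, the inactive mutant gives much the same fragments as the wild type. A compound that blocked hMp84 completely could therefore leave the band in place, while one that removed it could be acting on something else.

Before spending compounds, make the C42S active-site mutant of your hMp84 construct and sequence it. Transfect it, wild type and empty vector in parallel into your screening line. At 24 hours, collect floating and attached cells separately, keeping both because the wild type causes detachment. Blot them on one gel and check loading. The mutant lane shows what the protein looks like with its own activity abolished.

Expect the 60 kDa band to be there. Once you see it in both constructs, drop that band as the ranking criterion, and choose your five with a direct substrate-cleavage assay whose signal is present with wild-type hMp84 and absent with C42S.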